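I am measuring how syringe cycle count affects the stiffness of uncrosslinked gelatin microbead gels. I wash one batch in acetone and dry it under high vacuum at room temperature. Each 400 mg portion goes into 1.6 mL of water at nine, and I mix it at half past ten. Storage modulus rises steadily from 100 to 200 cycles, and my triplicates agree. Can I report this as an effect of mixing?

Yes, you can. High-vacuum drying weakens these gels when shearing starts right after water is added, because the beads wet slowly and cannot bond until hydrated. Yours spend 90 minutes in water first, which exceeds the hour normally allowed for them to catch up. The drying route should therefore matter little, and you have no reason to change it.

Plot storage modulus against cycle count, showing the individual replicates with their mean and spread. Keep trapped air consistent as usual, and report the bead size and preparation timings in your methods.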